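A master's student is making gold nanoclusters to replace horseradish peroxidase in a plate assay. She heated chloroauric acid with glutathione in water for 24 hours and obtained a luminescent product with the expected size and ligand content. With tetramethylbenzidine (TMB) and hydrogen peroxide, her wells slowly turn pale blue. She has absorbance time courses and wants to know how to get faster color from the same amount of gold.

Oxidized TMB absorbs at 652 nm, so the early slope tracks how quickly it forms. For suitably dilute clusters under fixed conditions,

sample slope = blank slope + k × gold concentration,

where k is the activity per unit gold. With gold fixed, she must raise k, and k depends strongly on the pH during cluster growth. Her unadjusted mixture sits near pH 2. Growth at pH 10 should raise k about thirtyfold while leaving size and ligand content similar, which is why her checks gave no warning. The mechanism is unproven.

The procedure follows from this.

1. Combine 14.72 mL water with 2.00 mL fresh 20 mM HAuCl₄, then quickly add 3.00 mL of 20 mM reduced glutathione. This supplies 40 µmol gold and 60 µmol thiol.
2. Add base before any heating. Seven equivalents per gold is 280 µmol, or 280 µL of 1 M NaOH. Measure the pH and correct it to about 10, since this step matters most.
3. Stir at 500 rpm and 70 °C for 24 hours. Leave out borohydride and ethanol, which lower activity.
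4. Exchange three times into phosphate-buffered saline on 10 kDa centrifugal filters at 5,000 × g for 15 minutes, then pass through a 0.22 µm filter. Cores should be near 1.7 nm.
5. Prepare a small control without NaOH. Assay both at equal gold concentration in TMB with 1 M peroxide at about pH 3. The readout stays acidic because neutral conditions slow it.
6. Fit the initial linear slopes, diluting if they bend early, and calculate k = (sample slope − blank slope) / gold concentration.

The ratio of the two k values gives the gain, which luminescence cannot tell her. If it is small, she should recheck the growth pH and try several NaOH doses. The evidence is limited, and the optimum could lie above pH 10.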